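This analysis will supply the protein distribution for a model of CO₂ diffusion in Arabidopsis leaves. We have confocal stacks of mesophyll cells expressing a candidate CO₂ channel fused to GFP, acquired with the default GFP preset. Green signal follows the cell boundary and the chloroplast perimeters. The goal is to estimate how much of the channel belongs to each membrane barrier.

The envelope will receive a share only after its signal is identified as GFP. Default settings can record chloroplast autofluorescence as a green perimeter despite chlorophyll's red emission, so dividing up raw intensity could create a fictitious pool. We will image nontransgenic leaves identically and map green-channel lifetimes in expressing cells. Perimeters will be compared with plasma membrane GFP, expected near 2–3 ns, and the usually shorter-lived chloroplast interior. Perimeters lacking a GFP component will count as background, although trace protein remains possible. Those containing GFP will proceed to membrane identification.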